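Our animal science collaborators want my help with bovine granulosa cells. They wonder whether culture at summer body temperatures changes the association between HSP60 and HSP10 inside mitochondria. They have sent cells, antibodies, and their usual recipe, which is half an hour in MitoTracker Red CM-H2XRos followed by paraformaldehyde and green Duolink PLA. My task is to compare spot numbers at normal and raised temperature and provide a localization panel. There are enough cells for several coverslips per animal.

Those spare coverslips matter, because I should not count cells that have taken up this dye. It can leave fewer detectable PLA spots. If heat lowers membrane potential, the warm cells may take up less, and uneven spot loss could pass for a heat response. Little is known about the size of the effect, so I cannot correct for it afterward.

For each animal and temperature, I will keep one coverslip dye-free and stain a sister coverslip live at 500 nM for 30 minutes. Negative controls stay dye-free. Everything then shares one PLA run.

The unstained cells give me the result. I will project complete stacks, threshold them uniformly against the negatives, and calculate spots per nucleus. The sisters give me the panel, from single slices, and stay out of the tally. Imaging both the same way would also reveal any loss.

I still need mitochondrial content. The sisters can provide volume if potential is unchanged, and otherwise I will immunostain extras. If content moves, I will additionally report mean spots divided by mean content.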